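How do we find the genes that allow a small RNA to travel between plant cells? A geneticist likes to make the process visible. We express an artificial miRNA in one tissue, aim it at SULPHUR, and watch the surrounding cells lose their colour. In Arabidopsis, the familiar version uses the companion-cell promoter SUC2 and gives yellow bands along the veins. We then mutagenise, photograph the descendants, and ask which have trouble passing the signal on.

Your promoter decides which of those plants you will notice. From companion cells, RNA can slip through primary plasmodesmata into the phloem and ride to young leaves. The bands can therefore survive a substantial loss of secondary plasmodesmata.

Use ATML1 instead, and the journey starts in the epidermis. That layer has little green to lose, so you see bleaching only when RNA crosses secondary plasmodesmata to reach the mesophyll. Start from a pale but fertile line and hunt through the M2 for blades that recover some colour. Measure the bleached share of each rosette against the parent. Your best candidate loads AGO1 normally and still silences its target within the epidermis.

And suppose it has less amiRNA overall? Hold on to it. Take the amount in mesophyll over the amount in epidermis. If that falls below the parental value, movement is probably impaired too.

The benefit of switching is inferred from very few mutants, so try yours with both promoters. For questions about phloem transport, stay with SUC2.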